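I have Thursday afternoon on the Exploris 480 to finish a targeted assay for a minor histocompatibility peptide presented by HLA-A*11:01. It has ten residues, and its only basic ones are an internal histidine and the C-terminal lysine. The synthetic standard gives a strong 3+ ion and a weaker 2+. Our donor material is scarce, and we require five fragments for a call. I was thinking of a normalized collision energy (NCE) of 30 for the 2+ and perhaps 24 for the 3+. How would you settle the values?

The customary move is to take a few units off the default for the higher charge, but that probably stops well short here. Your 3+ ion has three protons and only two Arg, Lys or His residues. Despite the C-terminal lysine, one proton is left free, which likely makes cleavage easy.

Expect its optimum in the mid-teens, and the 2+ optimum around 26 to 30. Your five-fragment requirement should not raise the first estimate, because several informative ions can be plentiful at half the default, even with precursor remaining. The gap is only a rough guide, so use Thursday to measure it.

Infuse the standard and take each charge state from NCE 4 to 42 in increments of 2, with five scans per value in shuffled order. Average them, retain fragments of three or more residues, and drop precursor-derived peaks. Select the energy where the fifth strongest fragment has its greatest absolute intensity, with lower signal on either side. Count the benefit as clear if it is at least 1.5-fold over NCE 30, with p below 0.05 by a one-sided Welch's test. Finally, verify by LC-MS that 3+ still dominates, and save reference spectra at the new setting.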